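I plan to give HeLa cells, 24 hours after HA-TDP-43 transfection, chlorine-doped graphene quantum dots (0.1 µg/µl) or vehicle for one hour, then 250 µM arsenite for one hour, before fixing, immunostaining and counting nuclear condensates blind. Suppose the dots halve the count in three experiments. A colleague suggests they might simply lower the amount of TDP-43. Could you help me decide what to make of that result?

If I imagine this result proving wrong despite clean vehicle controls and blind counting, I need something that changes the count without acting on condensation. Protein abundance is a fair candidate, because condensation can depend steeply on concentration. But the cells have accumulated HA-TDP-43 for 24 hours, and the dots are present for only two. With a half-life of roughly half a day or longer, even stopping synthesis completely would remove only about a tenth. Arsenite also suppresses translation in both groups during the second hour, narrowing the difference further. Halving the count across cells with widely varying expression would probably require rapid, induced degradation, which I have no reason to expect.

Could the dots instead hide condensates by quenching the stain or adding background fluorescence? Blinding would not catch that. However, fixation, permeabilisation and washing remove much of the free material, and antibodies hold the dye away from the target. An effect large enough to conceal half the foci should also visibly alter the diffuse nuclear signal, so I think it unlikely and easy to spot.

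I also wonder whether the dots could soak up the arsenite. At 250 µM, there is about 19 µg/ml of arsenic against 100 µg/ml of dots. Removing half would require them to bind roughly a tenth of their own mass, which is implausible for a mostly uncharged, poorly adsorbed solute in culture medium.

I would read the result as a real reduction, by about half, in arsenite-induced nuclear TDP-43 condensates, with loss of protein an unlikely explanation. Comparing total nuclear HA intensity in the same images, or blotting whole-cell SDS lysates, should satisfy your colleague. The experiment does not establish whether the dots act directly on TDP-43 or by damping the cell's stress response.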